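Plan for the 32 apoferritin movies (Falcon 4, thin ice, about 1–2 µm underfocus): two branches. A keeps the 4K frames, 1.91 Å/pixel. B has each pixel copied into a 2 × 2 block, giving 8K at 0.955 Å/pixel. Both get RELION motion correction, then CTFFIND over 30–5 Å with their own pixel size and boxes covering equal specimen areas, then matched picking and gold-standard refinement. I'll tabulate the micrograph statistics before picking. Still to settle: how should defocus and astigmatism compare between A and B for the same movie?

Defocus and astigmatism should match, since both branches contain the same Thon rings at the same physical frequencies. Copying pixels could bias the fit if it moved those rings or added false ones within the fitted range. It actually applies a smooth amplitude falloff and adds mirrored spectral copies beyond the original Nyquist limit of 3.82 Å. The copies lie outside 30–5 Å, and the falloff moves no CTF zeros. Equal-area boxes also give identical frequency sampling.

A and B should therefore agree within fitting scatter, roughly tens of ångströms on 10,000–20,000 Å of defocus, with no systematic offset. Astigmatism should match too, including its angle wherever the magnitude is appreciable.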